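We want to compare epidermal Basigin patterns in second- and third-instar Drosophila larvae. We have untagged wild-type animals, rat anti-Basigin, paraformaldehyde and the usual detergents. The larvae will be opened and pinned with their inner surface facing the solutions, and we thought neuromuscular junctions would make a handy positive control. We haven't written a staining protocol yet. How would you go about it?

People generally fear that the cuticle will exclude antibody, but your open fillets bypass it. The subtler issue is that your control and your target are one protein in two environments. A recognition site can be free in one and shut away in the other, so real protein goes unrecorded. Some proteins, for example, bind a partner as single subunits but fail as dimers, probably because the site faces inward.

For Basigin, the split appears with fixation, though we don't know that burial explains it. Fix first, and neurons and junctions stain nicely while the epidermis gives nothing specific. Trusting the junctions, you would record a false absence.

Build the protocol around live labeling. Cover each unfixed fillet with primary for 15 minutes at room temperature, beginning at 1:100 in detergent-free saline. Give three 3-minute PBS rinses, then 18 minutes in 4% paraformaldehyde. Permeabilize, block and apply secondary with Tween-20, trying 0.3%, and leave out Triton X-100, which reportedly doesn't suit this antibody. Include no-primary fillets at both ages, and tune the dilution on epidermal borders.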